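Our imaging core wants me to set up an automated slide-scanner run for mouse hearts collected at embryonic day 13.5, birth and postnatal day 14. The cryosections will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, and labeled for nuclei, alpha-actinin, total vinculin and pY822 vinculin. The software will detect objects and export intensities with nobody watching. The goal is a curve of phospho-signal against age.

A quick script that detects vinculin objects and reads pY822 inside them would undercount the young hearts and could flatten my curve. The total-vinculin monoclonal picks out adhesions, but most phospho-staining in developing heart sits in cytoplasmic dots. The exported table would give me no hint that they had been left out.

So I will build regions from alpha-actinin, filling the gaps between striations to cover entire cell bodies and their borders. I also need to turn off any speck-removal filter in the phospho channel and choose an objective that resolves the dots.

My specificity control will be homozygous Y822F heart at each age, stained and scanned with the same settings. The dots disappear in newborns with that mutation, so their lack of a partner in the vinculin channel is no reason to reject them. Single-stain and no-primary slides will cover bleed-through and background.

I expect strong embryonic signal, plenty at birth and little by day 14. I will lock the thresholds using the negative controls and have the scanner export pY822 per whole-myocyte area.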